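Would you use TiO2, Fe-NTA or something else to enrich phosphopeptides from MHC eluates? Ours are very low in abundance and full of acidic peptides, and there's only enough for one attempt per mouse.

I would use Fe-NTA in a small tip or cartridge, with methyl esterification beforehand. Fe-NTA works well at low input, and esterification blocks the carboxyl groups that make acidic peptides compete.

- Desalt first. Consider a hydrophilic interaction (HILIC) tip, since C18 can lose polar peptides and carry over detergents and polymers that suppress ionisation.
- Dry thoroughly, then esterify in 3 M anhydrous methanolic HCl for 15 minutes at room temperature in a fume hood. Dry again and repeat once. Longer reactions increase side products.
- Use about 5 µL of resin, since excess adds background. Load and wash in 80% acetonitrile with 0.1% TFA.
- Elute with about 1% ammonia straight into formic acid, because base hydrolyses the esters.
- Search with 14.016 Da added to aspartate, glutamate and the C terminus.

Esterification brings losses and side products, so plain Fe-NTA is better if it gives you comparable identifications. TiO2 with glycolic or lactic acid to suppress acidic binders is a reasonable alternative if your lab already runs it well, but I would not learn it on these samples.

Before using any mice, compare Fe-NTA with and without esterification on a cell line eluate of similar size, spiked before cleanup with 10 to 100 fmol of synthetic phosphopeptides. Compare HILIC with C18 in TFA too, since its advantage for phosphopeptides is uncertain. Add standards to every real sample, and keep the flow-through for a second enrichment. If the pilot finds very little, pool mice within groups.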